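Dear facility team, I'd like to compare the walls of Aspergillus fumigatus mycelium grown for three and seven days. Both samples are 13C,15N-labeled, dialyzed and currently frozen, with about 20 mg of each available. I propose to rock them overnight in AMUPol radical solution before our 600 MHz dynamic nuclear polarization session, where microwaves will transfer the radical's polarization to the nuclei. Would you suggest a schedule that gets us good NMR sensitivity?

Please replace the overnight rocking with a quarter of an hour of grinding on the day. Dialyzed A. fumigatus mycelium that has been frozen receives no enhancement from mixing alone, and extra time doesn't rescue it. Ground in the radical solution, it gains a factor of about thirty.

That morning, make up 10 mM AMUPol in d8-glycerol/D2O/H2O at 60:30:10 by volume. For each culture, combine 50 µL with 5 mg of mycelium and grind thoroughly for 10–15 minutes, treating both alike. Load 3 mg of each, well hydrated, into its own 3.2 mm sapphire rotor.

We'll measure near 105 K with 8 kHz magic-angle spinning. First we'll take matching carbon cross-polarization spectra with microwaves on and off, and read the gain from their ratio at 99–105 ppm, where glycerol doesn't obscure the wall sugars.

Grinding could disturb the structures you want to compare, so save some unground material and check peak positions and widths in conventional spectra of both forms. Plan on grinding first thing and starting the long runs once the sugar signals are strong enough.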